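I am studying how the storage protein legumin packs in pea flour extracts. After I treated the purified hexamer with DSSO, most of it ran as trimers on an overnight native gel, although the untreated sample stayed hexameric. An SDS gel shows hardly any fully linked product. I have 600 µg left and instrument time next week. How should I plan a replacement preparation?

You may not need one. An overnight gel can separate a DSSO-treated complex that is still whole in the tube. Evidence for this effect is limited, and your legumin could truly have dissociated, so spend an afternoon finding out.

Equilibrate a size-exclusion column in physiological buffer, choosing one that distinguishes trimers, hexamers and dodecamers. Inject untreated legumin to mark the hexamer position, then inject treated material at a similar concentration. If it emerges at the same volume, collect it for digestion. If you get several peaks, save only the cleanly separated hexamer. Return to the flour only if that leaves too little. Should the untreated protein also fall apart on the column, switch to a solution measurement such as analytical ultracentrifugation at your working concentration.

Your SDS result does not demonstrate a failed reaction either. The trimers may touch over a small area or have no suitably placed lysines, which more DSSO would not fix. Compare treated and untreated samples with and without reductant, since legumin has its own disulfides. Additional linked species that survive reduction show that the reagent worked.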